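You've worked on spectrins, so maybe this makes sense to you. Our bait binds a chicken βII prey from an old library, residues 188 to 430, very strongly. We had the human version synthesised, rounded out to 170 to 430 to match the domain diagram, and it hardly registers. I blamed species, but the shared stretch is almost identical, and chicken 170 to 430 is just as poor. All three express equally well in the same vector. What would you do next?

I'd suspect that rounding out the domain put back an inhibitory helix. In βII spectrin, the second calponin homology domain (CH2) runs from roughly 173 to 280, and its first helix can suppress binding further downstream, apparently by masking the site. Starting at 188 removes most of that helix, whereas starting at 170 keeps it. Your chicken comparison already argues against species.

Next I'd make human 188 to 430 and compare it with 170 to 430 across 0 to 200 mM 3-AT, including 1, 2, 5 and 10 mM, to rank them. Cutting into a fold can also make it sticky, so test against empty vector, several unrelated baits and bait point mutants, and try an equivalently truncated paralogue as prey. Binding to unrelated baits points to an artefact, while selective binding favours a real, masked site.

To map it, split the prey into 188 to 300, 170 to 300 and 280 to 430. Add roughly 230 to 350, because a site can straddle CH2, the linker and the first repeat, and be lost from both halves.

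Also read the old clone's junctions, because library linkers can add residues that create a binding site or useful spacer. If a cleanly rebuilt chicken 188 to 430 fails, look there.

Then try a pull-down with residues 1 to about 530, covering both CH domains and two repeats, alongside 188 to 530, or a co-IP of endogenous spectrin. The longer forms retain the helix, so I wouldn't drop a specific hit just because they fail. Whether the site is ever exposed in cells needs its own test, so check colocalisation and whether a nonbinding bait mutant loses function.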